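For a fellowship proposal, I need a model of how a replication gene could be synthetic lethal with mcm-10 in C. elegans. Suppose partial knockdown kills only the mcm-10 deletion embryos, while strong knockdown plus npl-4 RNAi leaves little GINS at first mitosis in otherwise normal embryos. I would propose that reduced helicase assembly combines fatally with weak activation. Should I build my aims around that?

Your gene could instead be a second activator. SLD-2 shares activation with MCM-10, and its depletion can produce that same mitotic loss.

Track GINS in single embryos from meiosis II into mitosis. If it binds and later disappears, try scoring the early condensed chromosomes. Persistent GINS during delayed decondensation, with CDC-45 bound and EdU reduced, would make me favour overlapping activators. I would switch to your model if early GINS were absent despite normal licensing.

Make this test your first aim, and leave the assembly claim out until it is done.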